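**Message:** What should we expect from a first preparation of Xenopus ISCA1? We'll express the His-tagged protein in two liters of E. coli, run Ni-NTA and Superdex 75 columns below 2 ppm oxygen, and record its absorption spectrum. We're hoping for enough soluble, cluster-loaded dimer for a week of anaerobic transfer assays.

**Reply:** Your hopes rest on conditions chosen to protect the cofactor. Such protection says little about whether the protein will stay dissolved, and even close relatives can differ.

At that oxygen level you might get loaded dimer, as with mouse ISCA2. You might instead get precipitate and wrongly write off the construct. Tagged mouse ISCA1 can precipitate anaerobically yet keep a nearly full [2Fe–2S] cluster in air. With the cause unknown and other labs' results mixed, I can't predict the frog protein.

Don't assume that the assay's atmosphere is best for purification. Take half the pellet through identical buffers in air and compare the two spectra, since a loaded protein may still have an altered cluster or binding site. Any real difference argues for anaerobic purification. If there is none, go with the greater recovery of soluble, loaded protein. Should only the air half survive, confirm its cluster type independently, for instance by whole-cell Mössbauer spectroscopy.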